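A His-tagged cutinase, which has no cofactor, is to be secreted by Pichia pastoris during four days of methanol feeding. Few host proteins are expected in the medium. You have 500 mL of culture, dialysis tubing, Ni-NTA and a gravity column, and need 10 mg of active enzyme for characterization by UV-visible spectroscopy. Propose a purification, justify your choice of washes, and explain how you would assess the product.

Model answer: A starting material with few unwanted proteins may still be rich in small molecules. Affinity washes remove what is free or weakly held, so a compound that adheres to the target can be purified along with it. A protein stain will not report this.

Here the enzyme spends days in methanol-induced Pichia medium, which contains a yellow pigment. On nanobodies, this pigment withstands imidazole and 1 M NaCl, probably because several kinds of interaction hold it at once. Cutinase may pick it up too. If so, a gel would overstate purity, and foreign absorbance would be attributed to the enzyme.

The detergent LDAO removes the pigment from nanobodies without noticeable protein loss, whereas Triton X-100 does nothing. This is an empirical finding, so it needs testing on cutinase. Dialyze the medium against PBS and load two small portions. Using 20 mM Tris, 150 mM NaCl, pH 8.0, wash both with 20 column volumes containing 20 mM imidazole. Wash one further with 20 volumes containing 1% LDAO and 30 of buffer alone. Elute with 300 mM imidazole.

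Compare activities and spectra at equal protein concentration, and run the eluates and LDAO wash on a gel. Adopt the detergent step if it eliminates absorbance at 350–500 nm while preserving yield and activity. Omit it if the untreated enzyme has no such absorbance.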